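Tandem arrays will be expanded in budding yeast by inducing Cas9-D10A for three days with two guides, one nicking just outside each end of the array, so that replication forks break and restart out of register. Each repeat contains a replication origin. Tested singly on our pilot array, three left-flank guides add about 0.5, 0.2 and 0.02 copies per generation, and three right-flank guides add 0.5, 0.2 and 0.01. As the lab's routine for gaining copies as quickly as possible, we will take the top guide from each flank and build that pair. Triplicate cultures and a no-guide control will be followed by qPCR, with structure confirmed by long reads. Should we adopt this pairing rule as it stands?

The ranking within each flank is reasonably clear, since 0.5 copies per generation is well above 0.2. Triplicates and a no-guide control should distinguish induced expansion from spontaneous change. Because the repeats carry origins, excised circles could replicate and inflate the qPCR signal, but long reads anchored in the flanks can establish whether the gain is chromosomal. Nicks separated by a whole array are also too far apart to form a double-strand break directly.

The harder issue is that each guide was scored with the opposite flank intact, which will no longer be true in the pair. With origins inside the array, forks travel outwards towards both nicks. A nick on the leading-strand template is the kind expected to produce a one-ended break, which can then invade the intact sister out of register and add copies. The best guide on each side is therefore likely to nick that template. Since the two forks move in opposite directions, their leading-strand templates are opposite parental strands, and these end up in different sister chromatids.

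Choosing both winners thus risks breaking one sister at the left end and the other at the right in the same S phase. Each would then have to repair from a partner that is itself broken. Repair might still succeed, but the two repeat-bearing ends could also join each other, leaving one chromosome where there should be two, or cause contraction or arrest. If the guides instead nick the same strand, one sister could lose its array between two breaks.

Could such coincidences be too rare to matter? Gains of 0.5 copies per generation suggest frequent breakage, unless each event adds many repeats, and both nicks will be induced together for three days. They cannot be assumed rare. The pair might outperform a single guide, but it might also do worse, and a weaker partner could prove more productive. A no-guide control would not expose this, because even a poor pair could beat it.

I would not adopt the rule as it stands. First compare the top pair on the pilot array with each top guide alone and with the two strong-plus-intermediate pairs. Then make the routine whichever gives the greatest chromosomal copy gain in viable cells over the three days.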